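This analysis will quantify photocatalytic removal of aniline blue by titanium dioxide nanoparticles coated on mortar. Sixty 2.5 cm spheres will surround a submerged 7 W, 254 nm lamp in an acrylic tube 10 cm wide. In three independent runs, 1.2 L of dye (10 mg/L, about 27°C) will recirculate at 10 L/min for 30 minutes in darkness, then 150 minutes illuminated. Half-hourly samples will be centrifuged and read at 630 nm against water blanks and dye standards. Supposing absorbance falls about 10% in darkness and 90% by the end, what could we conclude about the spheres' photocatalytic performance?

The dark loss estimates adsorption, but the further 80 percentage points include any bleaching by 254 nm light itself. A 7 W lamp emits roughly 2 W of ultraviolet, supplying about 40 mmol of photons in 150 minutes against only about 16 µmol of dye. Even allowing for shading, inefficient photolysis could therefore explain a substantial share, and all three replicates would include it. We will add illuminated runs with uncoated spheres at matched pH, plus a full-length dark run with coated spheres, and compare removal rates. Until then, we can conclude that the whole reactor removes about 90% of the colour, but not how much is due to photocatalysis.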